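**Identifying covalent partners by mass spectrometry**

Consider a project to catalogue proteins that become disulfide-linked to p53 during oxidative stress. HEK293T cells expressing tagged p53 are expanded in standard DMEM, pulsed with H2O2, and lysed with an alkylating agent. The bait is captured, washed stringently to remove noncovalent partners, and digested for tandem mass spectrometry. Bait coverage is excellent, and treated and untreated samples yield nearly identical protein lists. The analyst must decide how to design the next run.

Expand the cells in low-glucose DMEM (1 g/L), and deliver the peroxide in that medium too. A spectrometer, like a blot, can only detect linkages that exist at harvest. At the customary 4.5 g/L, a peroxide pulse leaves hardly any disulfide-linked p53, while low-glucose culture brings the yield close to that obtained with diamide. The proposed, unproven reason is that plentiful glucose sustains NADPH production, allowing thioredoxin and glutathione to undo the bonds. Exchanging the medium for PBS during the pulse is no substitute for changing the growth conditions.

The supporting evidence is limited to blots of overexpressed p53 in one line, so run a small pilot before booking instrument time. Compare high glucose with overnight and several-day adaptation to low glucose, including 200 µM diamide for 15 minutes as a positive control. Alkylate before and during lysis, and choose the condition giving clear, reducible high-mass bands. In the full experiment, calculate enrichment against untreated cells from the same medium, since glucose limitation may itself cause oxidation.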